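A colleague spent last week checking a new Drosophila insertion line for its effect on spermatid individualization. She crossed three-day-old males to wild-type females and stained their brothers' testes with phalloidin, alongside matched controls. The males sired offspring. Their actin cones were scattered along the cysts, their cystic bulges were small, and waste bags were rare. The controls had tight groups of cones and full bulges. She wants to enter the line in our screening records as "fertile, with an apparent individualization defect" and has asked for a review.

Enter the line as she proposes, on the strength of the scattered cones, small bulges and scarce waste bags. These are the signs that a phalloidin screen is meant to find, and the healthy controls make rough dissection an unlikely explanation.

This screen misleads when a line passes it and is then declared normal. Cones can advance together without wrapping spermatids or stripping their cytoplasm, so a claim of normality needs electron microscopy of mature cysts, with enclosure and clearance scored separately. Her line visibly failed the screen, and her entry makes no such claim. She does not need sections to record it.

The offspring are no reason to doubt her reading, because whichever cysts succeed can supply sperm while their neighbors fail.

She can go on to the usual follow-up, which is to check mitochondrial differentiation and axonemal tubulin polyglycylation. If either is abnormal, the individualization defect may be secondary to an earlier problem. Her wording does not assign the gene a direct role, so it can stand unchanged.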